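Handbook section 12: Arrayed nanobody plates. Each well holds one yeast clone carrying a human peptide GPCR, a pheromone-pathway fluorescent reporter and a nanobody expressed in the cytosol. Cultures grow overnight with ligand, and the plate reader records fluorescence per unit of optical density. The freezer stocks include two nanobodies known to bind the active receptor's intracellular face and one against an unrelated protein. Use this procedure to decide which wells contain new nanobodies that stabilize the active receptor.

Do not automatically pick the darkest wells. These binders compete with G protein, but they can also apparently chaperone a poorly trafficked receptor to the surface. Below reporter saturation:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

Some receptor-nanobody pairs therefore gain twofold to more than tenfold in agonist response with no basal rise, while others are inhibited.

1. Titrate agonist on the known binders and the irrelevant control, using the same vector and incubation as the array. Subtract the signal of reporter-free yeast, then divide binder by control separately at zero and maximal agonist. This step matters most, because the binding site cannot tell you which way wells will move.
2. Set the picking rule from those ratios. If the benchmarks enhance, pick bright agonist wells at the cutoff that best separates benchmarks from controls, relaxing it enough to keep twofold enhancers. If they inhibit, pick dark wells. For a receptor without benchmarks, keep both extremes on separate lists so that neither class is lost.
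3. Replate bright picks without agonist and keep those at control baseline. This removes constitutive activators.
4. Retransform each plasmid into fresh yeast to exclude host mutations. Call an enhancer when maximal output is reproducibly higher and basal output is unchanged. Start at about twofold and adjust for scatter among control wells.
5. Measure surface receptor with and without nanobody, for example with a small luciferase fragment on the receptor's extracellular end and its complement anchored in the periplasm. If chaperoning is responsible, surface gains should track signaling gains, and the irrelevant nanobody should do nothing.
6. Test an unrelated receptor and measure an agonist-affinity shift, because fluorescence establishes neither specificity nor conformational preference.

The evidence for enhancement is narrow, chaperoning rests on correlation, and this picking scheme is unproven at library scale. Repeat step 1 for every new construct.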